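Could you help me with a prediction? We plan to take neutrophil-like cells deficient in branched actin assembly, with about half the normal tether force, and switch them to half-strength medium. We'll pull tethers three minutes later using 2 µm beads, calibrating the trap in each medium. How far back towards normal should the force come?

A change of medium might make you worry about trap stiffness, but your separate calibrations cover that.

I'd look at the assumption that expanding something makes it tauter. While a surface can draw on a store of extra area, it can grow under an almost steady pull, and a low starting pull says nothing about how soon the store will empty.

Your cells may nearly double in volume, which needs about 60% more area against a neutrophil's reserve of roughly 100%. Folds can probably supply it all, so predicting a recovery risks overstating the effect.

Start from an after-to-before force ratio of about 1.0, leaving them at half of normal. Mild swelling can fail to raise tension even when resting tension is low. Reports differ between labs, so check with paired pulls on each cell and an isotonic sham, recording volume separately. Decide on the smallest recovery you care about, and collect enough pairs that the confidence interval could exclude it.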